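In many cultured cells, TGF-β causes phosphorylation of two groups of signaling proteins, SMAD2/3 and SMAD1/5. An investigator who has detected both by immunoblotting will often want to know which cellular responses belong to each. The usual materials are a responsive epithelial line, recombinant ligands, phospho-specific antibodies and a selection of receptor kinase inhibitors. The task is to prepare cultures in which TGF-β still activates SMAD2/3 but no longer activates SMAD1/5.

This separation requires two inhibitors together: 1 µM LDN-193189 and 0.125–0.25 µM SB-431542.

Because TGFBR1 activates ACVR1, which phosphorylates SMAD1/5, inhibiting ACVR1 with LDN-193189 might seem sufficient. Yet a dose that abolishes the BMP response only weakens the TGF-β response, so the drug alone can understate what SMAD1/5 contributes. One unproven explanation is that inhibited ACVR1 still presents SMAD1/5 to TGFBR1. A little SB-431542 removes the remainder because this phosphorylation is more sensitive to TGFBR1 inhibition than that of SMAD2.

Begin with a time course to locate the phospho-SMAD1/5 peak, usually near one hour. The signal is often transient, and a late harvest can resemble inhibition.

Next, prepare unstimulated cultures and cultures receiving TGF-β with vehicle, LDN-193189, low-dose SB-431542, both drugs, or 10 µM SB-431542, which blocks both arms. Include several low SB-431542 concentrations. Add BMP4 cultures with and without LDN-193189 to verify the drug's activity.

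Harvest at the peak, blot for phospho-SMAD1/5 and phospho-SMAD2, and normalize for loading. For each protein, calculate:

Remaining response = (inhibited − unstimulated) / (TGF-β alone − unstimulated).

Select the lowest SB-431542 concentration at which the pair gives approximately zero for SMAD1/5 and close to one for SMAD2. Induction of ID1 and ID3 should then drop sharply while JUNB induction persists. If JUNB induction declines, use less SB-431542. Where possible, confirm phenotypes by deleting both SMAD1 and SMAD5, since incomplete knockdown can conceal a requirement.

The evidence for the residual signal is qualitative, and the doses come from a few human and mouse mammary lines, so measure and titrate in every line. Endothelial cells use ACVRL1 and need their own validation, while BMP-driven signaling needs no second drug. Finally, partial inhibition can suppress some phenotypes, including epithelial-to-mesenchymal transition, so losing a phenotype does not establish that phosphorylation is gone.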